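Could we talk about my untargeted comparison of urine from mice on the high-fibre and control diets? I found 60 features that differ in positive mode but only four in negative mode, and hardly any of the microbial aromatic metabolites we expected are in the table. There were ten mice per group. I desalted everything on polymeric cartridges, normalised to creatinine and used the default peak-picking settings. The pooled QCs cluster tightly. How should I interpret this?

I suspect the workflow lost your aromatic metabolites, so their absence says little about the diet. Many are excreted as polar acids, sulfates and glucuronides, seen best in negative mode. Tight QCs only show repeatability, which includes repeatable losses.

Start by searching the raw negative data for hippurate (m/z 178.051), p-cresol sulfate (187.007) and indoxyl sulfate (212.002), all normally prominent. Then inject untreated pooled urine beside its extract at matched dilution.

- If they are strong only in untreated urine, desalting is responsible, which is my best bet. Rerun all samples diluted five- to tenfold in water and centrifuged, using an aqueous-compatible C18 column, with HILIC for anything unretained.
- If they are in the original files but missing from the table, adjust the intensity threshold, peak width and filters until these known peaks are picked.
- If they are weak in both preparations, check negative-mode performance with standards, then try dilute acetic acid in the mobile phase.

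Treat the 60 features as provisional. Group adducts and isotopes, control the false discovery rate, and see which survive probabilistic quotient normalisation, since diet can shift creatinine. Account for shared cages too, and remember that some hits may be dietary constituents.

If no untreated urine remains, report the surviving differences and state that microbial aromatics were inadequately covered.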